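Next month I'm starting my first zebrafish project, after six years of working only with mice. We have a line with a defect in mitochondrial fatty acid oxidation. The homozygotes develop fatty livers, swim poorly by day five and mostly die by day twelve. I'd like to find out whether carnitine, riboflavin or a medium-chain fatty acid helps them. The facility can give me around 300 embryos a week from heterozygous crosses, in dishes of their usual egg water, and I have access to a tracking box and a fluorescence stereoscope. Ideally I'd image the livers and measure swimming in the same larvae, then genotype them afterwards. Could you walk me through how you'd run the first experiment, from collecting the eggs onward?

I'd compare vehicle and the three treatments from day three, then track, image and genotype on day five. Your 300 embryos should give about 60 usable larvae per group, including roughly 15 homozygotes, enough to spot large effects. Spend the first batch practising and testing tolerability at threefold steps around 500 µM L-carnitine, 10 µM riboflavin and 50 µM sodium octanoate. Check your gene first, since octanoate bypasses long-chain defects but may worsen MCAD or multiple acyl-CoA dehydrogenase deficiency.

Set up pairs with dividers overnight, release them at lights-on, and collect eggs within an hour. Keep 50 per 90 mm dish at 28.5°C on a 14-hour light, 10-hour dark cycle, removing dead ones daily. Ask for egg water without methylene blue, which affects mitochondria, and skip the pigment blocker PTU, which alters metabolism and behaviour.

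On day three, spread each clutch across all treatments, as you would litters. Put one hatched larva per well in 48-well plates with 1 mL of solution, mixing treatments across each plate. Match the pH and renew daily. Riboflavin breaks down in light, so make it fresh and keep all plates dimly lit. They won't need feeding yet.

On day five, track first, because anaesthetic affects swimming. Allow 30 minutes to settle, then record distance over three cycles of ten minutes light and ten dark. Stain with 0.5 µg/mL Nile red for 30 minutes, rinse well, anaesthetise in 160 mg/L buffered tricaine, and photograph left side up at fixed exposure. Outline the liver carefully, since yolk also stains. If that proves unreliable, use Oil Red O on fixed larvae, saving the tails for DNA.

Euthanise and genotype, preserving well identities throughout. Compare treated with untreated homozygotes, accounting for clutch and using siblings to reveal toxicity, and repeat over three weeks. Take any winner into a fed survival study to day twelve, but arrange approval now, as protection commonly begins at day five.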